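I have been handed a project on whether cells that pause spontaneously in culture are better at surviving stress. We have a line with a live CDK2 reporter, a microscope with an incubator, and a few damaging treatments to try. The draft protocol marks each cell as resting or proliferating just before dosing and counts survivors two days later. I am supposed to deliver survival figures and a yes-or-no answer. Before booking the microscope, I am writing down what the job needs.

Stress itself sends cycling cells into quiescence, sometimes a minority and sometimes nearly all. Those converts tend to survive better, so my "proliferating" group could be full of protected cells. If three quarters convert and survive as well as resting cells, I would see only a quarter of the true gap.

So I need the reporter throughout. I will film about every 12 minutes, from a day before dosing until two days after, following descendants too. Each lineage gets one of three labels: already quiescent, converting, or persistently cycling. Converting means producing CDK2-low daughters or losing activity without dividing. I will draw three survival curves and report each class's share beside the planned comparison.

Could that flatter quiescence? Yes, because cells that die early never get to convert. I will also classify living cells at a fixed time after most conversions and compare only later survival.

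Finally, I want p21-knockout cells, which lack spontaneous quiescence, under stress and vehicle. Extra deaths under stress would support protection, though p21 has other jobs.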